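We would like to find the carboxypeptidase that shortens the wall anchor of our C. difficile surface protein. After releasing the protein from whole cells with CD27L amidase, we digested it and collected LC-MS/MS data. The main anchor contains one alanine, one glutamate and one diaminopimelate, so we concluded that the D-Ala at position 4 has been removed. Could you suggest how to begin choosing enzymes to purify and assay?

These anchors are products of both your lysin and any active cellular hydrolases, and they can emerge without L-Ala despite CD27L's annotation. Your single alanine is therefore probably the very D-Ala you think was removed. Both arrangements add 372.164 Da.

Because this trimming is not widely established, check your spectra before choosing enzymes. Seek several stem-specific ions showing Glu loss (129.043 Da) with Ala retained, and C-terminal Ala loss (89.048 Da). These would undermine your premise, whereas losses of 71.037 and 200.080 Da would support it. Also search +301.127 Da, the trimmed stem that really lacks position 4.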